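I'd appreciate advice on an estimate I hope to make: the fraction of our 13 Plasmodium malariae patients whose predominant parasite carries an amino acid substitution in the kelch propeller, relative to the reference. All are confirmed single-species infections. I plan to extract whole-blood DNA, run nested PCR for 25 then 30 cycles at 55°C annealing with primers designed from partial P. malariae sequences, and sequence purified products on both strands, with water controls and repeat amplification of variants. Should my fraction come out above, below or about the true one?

The first thing I'd consider is whether the sequences could come from the wrong organism. Kelch is conserved across Plasmodium, so your primers might amplify another species, and human DNA will greatly outnumber parasite DNA. To change your fraction, though, a foreign product would have to dominate the reaction and then pass as P. malariae. Your infections are confirmed single-species, and human kelch genes are too distant to be likely to survive two rounds of primer selection. Another Plasmodium would also show many nucleotide differences on alignment, quite unlike an isolated substitution, so this risk is negligible.

Polymerase errors over 55 cycles could push the fraction upwards. However, direct sequencing reads the consensus of the product, so an error would have to arise in the first cycles from very few templates. That is possible at the low parasite densities typical of P. malariae, but the same error is very unlikely to recur when you repeat the amplification from the original DNA. Sanger sequencing can miss minority clones, but you are asking about the predominant parasite, which is what it normally reports.

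The fraction could be pushed downwards if the primers missed variants, either through binding-site mismatches or by leaving part of the propeller unread. In such a conserved gene, at a fairly permissive 55°C, dropout is unlikely, and it would usually show as a failed sample. Since your primers come from partial sequences, check which codons lie between them and state that range.

I expect your fraction to come out about equal to the true one for these 13 patients, over the region sequenced. Count only amino acid changes confirmed by independent amplification, and report any failed samples separately. Each patient contributes about eight percentage points, so give the result as a count out of 13.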